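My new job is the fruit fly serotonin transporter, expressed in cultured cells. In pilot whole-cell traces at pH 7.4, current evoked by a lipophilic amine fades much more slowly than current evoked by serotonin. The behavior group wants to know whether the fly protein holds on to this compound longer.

That tail could be amine leaking back out of the cell and rebinding. I will record everything at pH 5.5 to limit its entry as neutral base. Even then, buffer washes can mislead, so I will jump from barely saturating substrate directly into saturating blocker within 100 ms, treat serotonin likewise, and compare exponential fits. The gap may close completely. Only a remaining lag would support slow release or a slow conformational step. Results elsewhere are mixed, so first I must confirm that the fly transporter tolerates acid and is blocked quickly.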